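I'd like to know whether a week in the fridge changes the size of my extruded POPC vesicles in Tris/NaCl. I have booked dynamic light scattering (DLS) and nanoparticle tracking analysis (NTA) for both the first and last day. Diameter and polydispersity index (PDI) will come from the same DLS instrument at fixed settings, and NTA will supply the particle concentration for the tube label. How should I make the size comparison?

All your sizes come from one DLS instrument, so both days already share a weighting. Trouble arises when an NTA size distribution of extruded phosphatidylcholine vesicles is converted to intensity weighting for comparison with DLS, which makes the sample look more uniform than DLS indicates. Your NTA result is only a concentration and never enters the size comparison. Go ahead with the usual replicate DLS runs, fit them by cumulants, and report the change in intensity-weighted diameter and PDI between the first and last day.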